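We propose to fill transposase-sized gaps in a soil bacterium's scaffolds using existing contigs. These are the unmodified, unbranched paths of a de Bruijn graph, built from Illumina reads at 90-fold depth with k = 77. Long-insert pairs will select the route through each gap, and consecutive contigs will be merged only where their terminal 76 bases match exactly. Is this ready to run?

An exact-match requirement invites the question of whether any true cases are unable to meet it, since they would be lost as a class. Metabolite software with a fixed intensity floor loses real but faint companion ions in that way. In gap filling, the danger arises when a repeat contig extends into one copy's flank, as Newbler's can, and so mismatches at the other copies.

These contigs cannot do that. An unbranched path stops where the copies diverge, and neighbours in the graph share exactly k − 1 bases by construction. Every true connection in the graph therefore passes.

I recommend proceeding as written, following the paired-read routes and counting each 76-base overlap once.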